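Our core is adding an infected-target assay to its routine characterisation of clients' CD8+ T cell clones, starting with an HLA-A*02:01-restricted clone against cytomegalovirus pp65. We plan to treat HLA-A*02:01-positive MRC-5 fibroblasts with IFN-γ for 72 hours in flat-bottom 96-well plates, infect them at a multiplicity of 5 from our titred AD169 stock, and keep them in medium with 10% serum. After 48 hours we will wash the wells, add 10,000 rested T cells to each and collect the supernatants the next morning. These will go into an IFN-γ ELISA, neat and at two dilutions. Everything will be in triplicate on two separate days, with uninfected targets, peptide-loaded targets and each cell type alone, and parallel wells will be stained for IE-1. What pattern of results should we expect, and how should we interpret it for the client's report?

A functional clone will probably give clear IFN-γ release against infected fibroblasts, a stronger response against peptide-loaded ones, and little with uninfected targets or either cell type alone.

The main threat to that pattern is immune evasion. AD169 retains US2, US3, US6 and US11, which reduce surface class I substantially by 48 hours. However, your IFN-γ pretreatment raises class I and antigen-processing capacity beforehand, and a multiplicity of 5 delivers abundant pp65 with the incoming particles, followed by new synthesis. A reasonably sensitive clone needs few complexes, so I expect recognition to survive, although I am less sure of its size.

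Pretreatment could also restrain infection, but the high inoculum works against that, and IE-1 staining will show whether it happened. Residual added IFN-γ is unlikely to survive the medium changes and wash in meaningful amounts, and would appear in the target-only wells. AD169's restricted tropism is irrelevant in MRC-5 cells, which should be rounded but largely attached at this stage. The dilutions should cover ELISA saturation.

For the report, release above uninfected targets on both days means that the clone recognises naturally processed antigen on infected, IFN-γ-pretreated fibroblasts. It does not establish killing, recognition of untreated cells, or that the pp65 was newly made. A response below the peptide control is unsurprising, since loading usually supplies far more epitope. If peptide works and IE-1 staining is widespread but infected wells are negative, report no detectable recognition under these conditions, which could reflect limited presentation or low avidity. Poor IE-1 staining or a failed peptide control would make a negative result inconclusive.

Run the assay as planned. Give the client the concentrations for each condition and day alongside the percentage of IE-1-positive cells, with the strain, timing and pretreatment stated in the conclusion.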